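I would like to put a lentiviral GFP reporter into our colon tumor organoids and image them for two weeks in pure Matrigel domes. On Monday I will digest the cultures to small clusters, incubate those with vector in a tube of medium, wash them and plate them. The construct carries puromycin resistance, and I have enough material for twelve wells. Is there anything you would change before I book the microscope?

Your clusters meet the vector in a tube, before any gel surrounds them, so keep your plan. Delivery becomes a problem when lentivirus has to cross Matrigel that has already set. Almost no organoids are labeled that way, and embedding them in a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels largely removes the barrier. Your cells are already exposed by the time you plate them, so alginate would add nothing to their labeling. Transduce, wash and embed in pure Matrigel, then select with puromycin and confirm GFP before imaging.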